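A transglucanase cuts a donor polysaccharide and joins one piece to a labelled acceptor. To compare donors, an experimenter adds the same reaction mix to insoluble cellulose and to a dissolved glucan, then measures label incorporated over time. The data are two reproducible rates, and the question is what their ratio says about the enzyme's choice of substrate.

Simply dividing the rates can mistake immobilised enzyme for a weak preference for cellulose. In a simple model, the soluble rate is sE and the cellulose rate is cfE. Here E is active enzyme, s and c are activities per unit enzyme, and f is the fraction effectively available on fibres. The ratio is therefore (c/s)f. A small, steady f spoils neither linearity nor replication.

With routine 0.1% bovine serum albumin (BSA), f can be small, probably through adsorption. Around 3% can raise it substantially. Hence, titrate both donors through 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), fixing the loading at 20 µl per 20 mg of cellulose. Stabilising E lifts both rates, whereas raising f lifts only one.

Because adsorption is an inference, measure retention too. At each concentration, hold enzyme on cellulose overnight, humid and acceptor-free, then elute for six hours. Using soluble donor, calculate recovery = eluted activity / activity of a matched cellulose-free control. Rising recovery supports adsorption.

Report the ratio where cellulose activity first nears its maximum, with the BSA concentration. Since c includes chain accessibility, even this is not intrinsic specificity.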